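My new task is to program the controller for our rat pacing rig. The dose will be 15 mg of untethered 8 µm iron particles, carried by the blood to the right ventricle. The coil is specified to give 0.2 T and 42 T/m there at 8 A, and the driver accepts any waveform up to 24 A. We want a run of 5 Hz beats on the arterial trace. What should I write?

I am asking one force to do two things: keep something in place and set it moving. Those aims tend to conflict, because the more faithfully an object is held at a surface, the less chance it has to arrive there with speed.

Blood flow will tempt me to leave some current on, or to keep the gaps brief. But the heart probably responds to how abruptly the iron lands, which my static force calculations would miss. A modest holding current or a short gap preserves the deposit and sacrifices almost all the pacing. I could end up troubleshooting sound hardware.

So I'll write two stages. The first holds 8 A during injection and for 45 seconds afterward. The second gives square pulses of 16 A for 40 ms, then shuts the field off entirely for 160 ms. I'll check that the core has low coercivity and that the real current falls to zero, with edges of about 20 ms or less. These settings aren't a proven optimum, but they are a workable start. I will let some iron wash away and plan the recording around 4–20 seconds of capture.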